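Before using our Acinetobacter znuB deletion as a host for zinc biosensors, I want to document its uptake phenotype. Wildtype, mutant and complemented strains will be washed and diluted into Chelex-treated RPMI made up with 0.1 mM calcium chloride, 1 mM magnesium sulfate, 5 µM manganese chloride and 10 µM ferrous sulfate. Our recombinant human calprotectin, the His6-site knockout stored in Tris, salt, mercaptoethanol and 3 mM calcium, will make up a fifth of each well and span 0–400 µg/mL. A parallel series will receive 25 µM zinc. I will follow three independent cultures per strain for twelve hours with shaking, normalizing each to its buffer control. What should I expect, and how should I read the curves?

The His6-site knockout keeps the His3Asp site, so it should bind one zinc per heterodimer while leaving manganese and iron largely available. At about 24 kDa, my top dose supplies roughly 17 µM of sites. The 25 µM zinc exceeds that, so rescue should work throughout. Calcium looks low in the medium, but the protein buffer brings it to about 0.7 mM, around forty per heterodimer at the top dose, which should support tight binding. Tris and mercaptoethanol are matched in the buffer controls.

The weaker point is zinc itself. RPMI has none in its recipe, Chelex removes much of the contamination, and I am restoring the other metals only. Even 25 µg/mL calprotectin provides about 1 µM of sites, probably more than all the zinc present. The mutant may therefore be starved before I add any protein. Dividing by a control that barely grows could then give a flat or noisy curve, making the mutant look no more sensitive than wildtype. I cannot be sure of this, because trace contamination and stored zinc may support several doublings, but my zinc-supplemented buffer wells will reveal it without another experiment.

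If the mutant grows reasonably in buffer, I expect it to be inhibited at lower calprotectin doses than wildtype, with complementation restoring most of the difference. The drop may be steep, and all strains may converge at the highest doses. Inhibition that persists with added zinc would not be safely attributable to uptake.

I will run the experiment as designed, but inspect the raw buffer-control curves with and without zinc before normalizing. If the mutant grows well in both, I will read a zinc-reversible, complemented shift in calprotectin sensitivity as the uptake phenotype. If it grows poorly until zinc is added, while the other two strains grow, that defect is itself the phenotype, and I will report absolute growth instead of ratios.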